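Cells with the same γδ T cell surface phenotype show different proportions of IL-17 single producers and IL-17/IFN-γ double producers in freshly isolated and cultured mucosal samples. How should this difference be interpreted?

I'd read it first as an effect of culture on which cells survive and how they respond, with the fresh sample being the better guide to the tissue. More double producers after culture would fit plasticity, but proportions alone can't show that individual cells switched, and a shared surface phenotype can hide different subsets.

There are three main explanations, and they can occur together.

- Selective survival or growth is the first to exclude after several days of culture. In mice, for example, Vγ4 and Vγ6 cells can both be CD44-high and CD27-negative yet expand differently. Absolute counts, Vγ staining and a division dye will show whether the mixture changed.

- The cells may have changed function, particularly if the medium contained IL-1β with IL-23, or IL-12, which can induce IFN-γ in IL-17 producers. T-bet rising in RORγt-positive cells would support this.

- The assay may perform differently on the two samples. Freshly digested cells often respond weakly, so dim double producers get scored as single producers. Match the restimulation and Golgi block, exclude dead cells and doublets, and give each sample its own unstimulated control. Putting lymph node cells through the digest tests for enzyme damage. In adult mouse small intestine, RORγt-positive γδ cells already express T-bet but make little IFN-γ with PMA/ionomycin alone, so cytokines in the culture may simply reveal an existing capacity.

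The quickest useful experiment is to split one preparation and assay it fresh, after overnight culture in IL-7 alone, and after the same time in your usual conditions, then repeat at your normal endpoint. A shift after rest alone suggests recovery from isolation or early cell loss, which the counts will separate. A cytokine-dependent rise in double producer numbers among undivided cells favors induction or priming. For mouse gut, also give fresh cells 40 ng/ml IL-23 for three hours before three and a half hours of PMA/ionomycin and monensin, as it reveals double producers better than IL-12. If that closes the gap, the capacity was probably there already.

To claim conversion, sort live IL-17 single producers using cytokine capture or reporters and show that they acquire IFN-γ beyond what brief priming reveals, ideally as clones. Until then, report it as a change in cytokine-producing potential after culture and name the stimulus, since restimulation shows what cells can make under those conditions rather than what they were secreting in the mucosa.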